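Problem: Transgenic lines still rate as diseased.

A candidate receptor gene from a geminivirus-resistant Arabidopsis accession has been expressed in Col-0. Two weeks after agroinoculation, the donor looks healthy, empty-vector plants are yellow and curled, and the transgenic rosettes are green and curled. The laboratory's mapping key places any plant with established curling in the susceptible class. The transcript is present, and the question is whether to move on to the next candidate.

Likely cause: The transgenic plants are green while the controls are yellow. The key misses this because curling alone decides the class. One gene outside its donor can suppress chlorosis and reduce viral DNA by an order of magnitude with little effect on curling.

Remedy: Rescore blind against each line's mocks, keeping chlorosis and curling as two independent 1 to 5 scores, from absent to severe throughout. Compare each with empty-vector plants using corrected Mann–Whitney tests, and drop the requirement to match the donor. Look again at four weeks, when yellowing may have appeared. Quantify viral DNA in young leaves by qPCR and express it as control load divided by line load.

Confirmation: This pattern is documented for only one gene, host and virus, so verify that chlorosis tracks load in your plants. Repeat with chlorosis named in advance and about ten plants per line, and use bombardment to rule out impaired bacterial delivery.

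Interpretation: Reproducibly lower load and chlorosis in independent lines establish resistance, with curling reported as incomplete protection. Greener plants with unchanged load suggest tolerance.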